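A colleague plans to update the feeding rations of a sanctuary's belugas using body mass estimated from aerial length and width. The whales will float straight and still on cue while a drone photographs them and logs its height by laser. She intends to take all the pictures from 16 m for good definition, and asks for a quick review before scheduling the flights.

The height needs checking before rations depend on it, since percentage scale errors roughly triple in mass. Motionless, straight dolphins shot through a 25 mm Micro Four Thirds lens yield less precise lengths at 16 m than at 40–50 m, which I suspect reflects altimeter error. Belugas need their own check. Float a beluga-length pipe of known size and measure it from about ten fresh hovers at each of 16, 30 and 45 m. Schedule the whales at the height giving the smallest spread with an average acceptably near the pipe's true length.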